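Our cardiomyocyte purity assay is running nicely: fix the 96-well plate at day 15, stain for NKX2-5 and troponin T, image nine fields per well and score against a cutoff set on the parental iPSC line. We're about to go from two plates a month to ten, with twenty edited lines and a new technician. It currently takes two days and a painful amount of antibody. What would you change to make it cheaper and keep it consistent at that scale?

I'd move to directly conjugated antibodies and titrate them, which should cut both the cost and the second day. Try four or five twofold dilutions for two hours at room temperature, and keep the most dilute that still cleanly separates dim positives from negatives. Troponin T usually works well as a conjugate. If NKX2-5 is too dim, keep its secondary, which still fits into one day.

Use 30 to 40 µl per well in sealed plates. If you can replate and have automated washing, 384-well plates need only about 15 µl. Flow cytometry is the better option if cultures are too dense to segment.

For consistency, buy a single lot of each antibody and freeze a large batch of parental cardiomyocytes as a reference. Include those and undifferentiated cells on every plate, and set the cutoff by a fixed rule, such as the negatives' 99th percentile. Lock the exposures and analysis, spread lines across plates, and use three independent differentiations per line. Report each marker separately too, since an edit could push NKX2-5 below the cutoff without changing purity. If a line has unusually many cells positive only for troponin T, restain a spare well with more NKX2-5 antibody and a secondary before calling it less pure.

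Before switching, have the technician run both protocols alongside you on good and poor differentiations, aiming for agreement within about five percentage points. Fixed plates keep for a week in PBS at 4°C, so you can stain in batches.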